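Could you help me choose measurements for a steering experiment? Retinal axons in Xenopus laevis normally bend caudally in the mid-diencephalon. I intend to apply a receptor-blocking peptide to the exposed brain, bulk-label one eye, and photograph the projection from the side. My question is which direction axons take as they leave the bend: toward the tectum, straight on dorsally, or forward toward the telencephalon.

Use turning angle and a misrouting score. These can mislead when the question is whether a tract is normal overall, because many axons may stop at the turn while the rest steer correctly. That question calls for comparing widths at and beyond the turn as well. You are asking about the heading of the axons that leave, however, and angle and misrouting measure that directly.

1. Expose the brains and add the peptide at stage 33/34, before axons reach the turn. Give sibling embryos the same surgery with solvent alone, allowing roughly 15–30 brains per group.

2. Bulk-label at stage 40, when control axons have reached the tectum. Fill the eye that projects to the exposed side, and mount every brain in the same lateral orientation, since tilt changes apparent angles.

3. Use pilot controls to fix the turn landmark, an anatomical reference axis, and the distance beyond the turn at which you will read the heading. Define the normal corridor and what counts as leaving it.

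4. Code the images so that the scorer cannot tell the groups apart, and apply one standard of fill quality throughout.

5. Draw one line along the tract entering the turn and another along the axons leaving it. Record the signed angle between them, with caudal bends positive. If the projection splits, record each bundle's heading. List separately any brain with no outgoing axons, since it has no exit angle.

6. Score each brain for bundles continuing dorsally and for bundles heading toward the telencephalon.

7. Compare angles and the proportion of misrouted brains with controls, treating each brain as one observation.

Base your conclusion on those two scores, and report a shift in heading or an excess of misrouted brains as an effect of the peptide on direction.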